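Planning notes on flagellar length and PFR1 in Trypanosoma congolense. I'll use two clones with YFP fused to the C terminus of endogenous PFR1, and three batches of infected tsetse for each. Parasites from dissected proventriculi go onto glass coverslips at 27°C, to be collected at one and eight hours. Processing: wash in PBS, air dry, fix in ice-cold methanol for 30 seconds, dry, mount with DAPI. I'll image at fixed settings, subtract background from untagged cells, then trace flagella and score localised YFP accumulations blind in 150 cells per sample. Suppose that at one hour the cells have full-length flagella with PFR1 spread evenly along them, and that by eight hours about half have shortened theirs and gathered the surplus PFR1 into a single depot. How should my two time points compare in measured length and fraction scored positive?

The signal begins as PFR1–YFP built into the paraflagellar rod, a stable, insoluble lattice running along most of the flagellum. On the stated supposition, some of it moves into one depot as the flagellum shortens. Both structures then have to survive washing, drying and fixation.

The PBS wash removes unattached parasites, so the counts describe attached cells. Proventricular T. congolense attach readily to glass by the flagellum and remodel while attached, so the cells of interest should be retained. Preferential loss of swimmers could raise the positive fraction somewhat, but erasing the difference would require losing nearly all the shortened cells, which is unlikely.

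Drying and methanol could, in principle, clump the protein. However, drying immobilises these small cells quickly, and methanol precipitates protein largely where it lies. Producing a false depot would require moving rod material over micrometres to one site, and doing so only at eight hours. The identically processed one-hour cells would reveal any general tendency to clump. Slight shrinkage should affect both time points similarly.

Methanol can also dim YFP and allow some soluble protein to escape. Here the exposure is only 30 seconds, the cells are already dried down, and both the rod and a compact depot concentrate the tag. Signal would have to fall almost to the untagged background to prevent tracing or scoring, whereas partial dimming is more likely and would change neither measurement much.

The one-hour samples should therefore show long, evenly labelled flagella and almost no positive cells. At eight hours, roughly half, or about 75 of 150, should contain a single accumulation, and mean flagellar length should be lower by about half the shortening in an affected cell. The length distribution should broaden or split, with depots concentrated among the cells with short flagella.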